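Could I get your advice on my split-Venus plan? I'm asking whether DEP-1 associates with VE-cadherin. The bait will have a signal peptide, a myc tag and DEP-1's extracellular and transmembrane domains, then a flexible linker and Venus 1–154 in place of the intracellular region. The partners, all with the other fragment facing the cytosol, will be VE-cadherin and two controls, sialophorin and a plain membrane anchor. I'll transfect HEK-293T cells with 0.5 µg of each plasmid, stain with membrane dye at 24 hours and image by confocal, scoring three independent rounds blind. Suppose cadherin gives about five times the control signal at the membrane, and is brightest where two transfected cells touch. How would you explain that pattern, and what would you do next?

The first thing I notice is that both Venus fragments are cytosolic, so even at a contact the signal must come from partners in the same cell. Why would contacts be brightest, then? VE-cadherin binds itself across neighbouring cells and collects there, bringing any attached DEP-1 along, and two apposed membranes can roughly double the brightness anyway.

Could that crowding explain the whole result? Venus does trap chance encounters, but your two controls measure that background, and gathering cadherin at contacts mainly changes where a freely diffusing bait meets it. With comparable surface expression, I'd read a fivefold excess as preferential association in cis through DEP-1's extracellular or transmembrane region, with cadherin adhesion setting the location. It needn't be direct binding.

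Next I'd confirm the surface levels by staining unpermeabilised cells, and score isolated cells and free edges separately to see whether the association needs a junction. Then I'd swap DEP-1's transmembrane segment and ectodomain in turn for sialophorin's to map the region responsible, and try co-immunoprecipitating the native proteins from endothelial cells.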